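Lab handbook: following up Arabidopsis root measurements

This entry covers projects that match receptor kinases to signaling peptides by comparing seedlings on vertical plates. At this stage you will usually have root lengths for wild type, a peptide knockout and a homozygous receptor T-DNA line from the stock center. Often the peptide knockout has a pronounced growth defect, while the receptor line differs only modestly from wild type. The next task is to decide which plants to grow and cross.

1. **Secure a line proven to lack the receptor protein before crossing to any paralog mutant.** A published "knockout" may make enough receptor to hide most of its role. Go to step 5 if yours is already verified in seedling roots.
2. **Map the insertion.** Promoter and intron insertions leave the coding sequence intact and can permit functional protein. A strong leaf phenotype does not rule this out.
3. **Blot roots at the age you score.** Include wild type and any confirmed null to recognize background bands. Check the epitope, since shortened products can escape detection. RT-qPCR cannot establish protein loss.
4. **If in doubt, delete the coding region and blot again.** Small CRISPR lesions can spare an isoform.
5. **Plate the null, the insertion line, the peptide null and wild type together.** Score the frequency and severity of defects, since leftover protein can mask either. Confirm with an independent root marker and complementation, because T-DNA lines can carry other mutations.
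6. **Cross to paralog mutants only if the null stays milder.** Use the null as the parent, since enhancement of a leaky line cannot distinguish shared from parallel pathways. A match with the peptide null leaves no gap for redundancy to explain.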